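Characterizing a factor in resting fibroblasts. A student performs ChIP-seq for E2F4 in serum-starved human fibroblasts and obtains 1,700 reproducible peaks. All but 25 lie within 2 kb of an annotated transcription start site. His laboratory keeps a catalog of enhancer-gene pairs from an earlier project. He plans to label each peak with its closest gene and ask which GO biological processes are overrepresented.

The student's plan is appropriate. Assignment by distance becomes a concern when many peaks are distal, since an enhancer may regulate a gene beyond its neighbors. In that setting, one uses supported enhancer-gene links, keeps the enhancers at their original size and sends all unlinked peaks to the nearest gene so that their signal survives.

Here, however, practically every peak sits within 2 kb of a start site, comfortably inside the 5 kb window treated as promoter sequence. Even a map built with enhancer links would give these peaks to their closest genes. The laboratory's catalog could alter at most 25 assignments, which is too few to justify the work for a broad functional summary.

He should assign all 1,700 peaks by nearest start site, including the few outlying ones. He can then run his enrichment test with the usual adjustment for the length of sequence assigned to each gene, for example in Poly-Enrich. Terms passing FDR < 0.05 can be read as processes associated with E2F4-bound promoters.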